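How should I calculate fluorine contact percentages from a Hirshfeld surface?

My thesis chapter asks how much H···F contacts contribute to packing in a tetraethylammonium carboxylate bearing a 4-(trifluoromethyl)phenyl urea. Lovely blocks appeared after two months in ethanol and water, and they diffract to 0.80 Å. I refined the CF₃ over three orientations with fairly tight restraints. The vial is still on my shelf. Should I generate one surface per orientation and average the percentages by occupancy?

First find out whether those atoms are fluorine. In a basic salt with NH para to CF₃, weeks in wet solvent can turn the group into COOH. A CF₃ model then has ten electrons too many, but splitting and restraints can absorb the error. Your surface would count hydrogen bonds to oxygen as fluorine contacts. Evidence for this reaction is sparse and its rate is unknown, so test your own sample.

1. Save that vial. Run high-resolution negative electrospray mass spectra of the liquor, some washed crystals and the original solid. Conversion lowers the mass by 23.998 Da. The crystals need their own spectrum because they may differ from the solution.

2. If you can get fluorine NMR, see whether the signal near −60 ppm has gone.

3. Delete all the fluorine sites and their restraints, refine, and view the difference map. Two peaks about 123° apart around a planar carbon, usually close to the ring plane, indicate carboxyl. Three peaks about 106° apart at 1.33 Å, or a ring of density, indicate CF₃. The bond to the ring is no help, being about 1.49 Å either way.

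4. For carboxyl, refine two unrestrained oxygens. Expect roughly 1.21 and 1.31 Å for an acid, or 1.25 Å twice for an anion. Place the proton using those lengths, the map and O···O contacts of 2.5–2.7 Å. Recount the cations and correct the formula, since hydrolysis releases acid.

5. If fluorine is supported, try two restrained orientations. Model a mixture of compounds only if the crystals contain both on analysis.

Calculate surfaces once the map is flat, the ellipsoids are reasonable, the charges balance and the mass agrees. For intact CF₃, treat each orientation separately and report the spread. For the acid, your chapter describes a different compound, and you would need to try fast, dry regrowth from fresh material to study the parent.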